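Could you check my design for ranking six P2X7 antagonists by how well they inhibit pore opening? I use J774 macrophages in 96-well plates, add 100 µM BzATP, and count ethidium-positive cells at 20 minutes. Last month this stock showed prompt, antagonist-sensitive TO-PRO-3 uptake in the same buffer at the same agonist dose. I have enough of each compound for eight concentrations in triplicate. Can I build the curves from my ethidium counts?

Yes, use the ethidium counts. They can mislead in uncharacterized cells, which may admit this small dye while excluding larger ones. Your stock already admits TO-PRO-3 through a P2X7-dependent response under these conditions, so its large pore is validated.

Put vehicle and BzATP-only wells on every plate, and count cells above the vehicle mean plus three standard deviations. Scale the positive fractions so that vehicle is 0% and BzATP alone is 100%. Fit each inhibition curve, repeat on independent days, and rank the compounds by IC50.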